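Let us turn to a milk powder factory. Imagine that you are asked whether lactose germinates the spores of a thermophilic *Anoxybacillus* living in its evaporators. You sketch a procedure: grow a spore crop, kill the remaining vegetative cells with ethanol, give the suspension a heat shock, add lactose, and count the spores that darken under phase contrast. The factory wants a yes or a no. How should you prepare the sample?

Give these spores either ethanol or heat, and keep the two treatments in separate tubes. You probably wrote down ethanol as a cleaning step, but in the related thermophiles *Geobacillus* and *Parageobacillus* it also activates spores. Heat alone activates them about equally well. Apply ethanol and then heat, however, and their germination in lactose or glucose all but disappears.

Whether *Anoxybacillus* shares that behaviour is unsettled, so treat the combination as a risk. Think about what is at stake. You would see a field of bright spores and tell the factory that lactose does nothing, with no way of knowing whether your own preparation had silenced the response.

Avoiding that costs you nothing. If you wanted heat, you would wash four times in water, hold at 100 °C for thirty minutes, and ice for fifteen. Since your sketch already uses ethanol, simply cross out the heat shock. Wash once in water, allow an hour in 50% ethanol at 25 °C, wash four more times, and put the spores into lactose.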